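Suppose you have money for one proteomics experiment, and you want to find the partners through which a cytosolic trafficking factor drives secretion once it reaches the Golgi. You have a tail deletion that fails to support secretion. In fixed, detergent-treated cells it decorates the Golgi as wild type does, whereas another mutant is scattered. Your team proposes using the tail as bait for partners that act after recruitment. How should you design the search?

Those pictures are made by fixing cells, opening their membranes and washing, so they record whatever stayed behind. If the soluble pool leaves, a trace of Golgi binding can pass for full recruitment. Your search assumes that the deletion arrives normally, yet it may fail in secretion because little of it arrives. The scattered mutant offers no reassurance, since equally defective constructs can look different on a slide, and processing can strip away genuine localization too.

So before spending the money, image the fluorescent constructs live at matched, nearly endogenous levels. Outline the Golgi with a separate marker, avoid saturation, and remove background. In a couple of dozen cells each, across transfections, divide total Golgi fluorescence by total cell fluorescence. Findings on these artifacts are mixed, so process the same constructs and see what yours do.

Now choose your search. If the deletion's live share falls far below wild type's, include partners that recruit the factor, and stop assuming a later role. If the shares match, looking for partners that act after arrival is reasonable.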